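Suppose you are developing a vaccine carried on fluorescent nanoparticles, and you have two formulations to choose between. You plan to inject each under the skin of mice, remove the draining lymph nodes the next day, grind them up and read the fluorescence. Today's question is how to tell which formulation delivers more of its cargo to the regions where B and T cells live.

Section matched nodes from that same day alongside the ones you grind, because grinding erases location. In young mice five days after intranasal infection, certain pertussis strains grow from node homogenates although microscopy finds them only on the capsule or neighbouring tissue. Whether your particles behave similarly needs checking. So stain for B and T cells, scan entire sections, and measure particle signal separately in each zone, at the capsule and outside it. Cover enough depths to catch scarce deposits. Then report homogenate fluorescence as the node-associated total, and choose your formulation by its signal within the zones.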